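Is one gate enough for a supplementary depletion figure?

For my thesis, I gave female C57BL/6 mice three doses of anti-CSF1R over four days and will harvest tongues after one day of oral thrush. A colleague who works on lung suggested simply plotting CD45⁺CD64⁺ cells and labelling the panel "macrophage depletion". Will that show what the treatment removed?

No, that label would probably name the wrong cell. Tongue Langerin⁺ dendritic cells are CD64-high, and they are the main casualty of this short treatment. Expect the Langerin⁻ macrophage-like population to look much as it does in controls, whatever happens in other organs.

Digest with trypsin, collagenase IV and DNase I, then display Langerin versus CD11b on live CD45⁺CD11c⁺MHCII⁺ cells. Graph each quadrant's absolute count beside infected isotype controls, distinguishing Ly6C⁺CCR2⁺ newcomers. This pattern has not been widely tested, so title the figure after whichever subset you actually lose.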